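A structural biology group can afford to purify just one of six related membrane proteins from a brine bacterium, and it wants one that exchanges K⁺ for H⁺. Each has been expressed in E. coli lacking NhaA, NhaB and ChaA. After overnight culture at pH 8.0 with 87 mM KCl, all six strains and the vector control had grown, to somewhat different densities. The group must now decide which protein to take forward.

**1. Can the group choose the densest culture, or whichever survives a higher pH?**

Neither is a safe basis for the investment. With 87 mM KCl, the host copes with pH 8.0 regardless of its insert, so modest differences could reflect the burden of expression as easily as transport. At pH 8.5 the vector strain stops growing, but strains with useful antiporters may stop with it. The group first needs a condition in which growth depends on the insert. It gets that by removing the KCl supplement while keeping pH 8.0.

**2. How should it obtain a dependable shortlist?**

Make a medium of 10 g/L tryptone, 5 g/L yeast extract and 100 mM HEPES–Tris, pH 8.0, with no KCl, NaCl, KOH or NaOH. Its background potassium is enough for rescue. Raise each strain to OD600 1.0 at pH 7.0 without extra KCl, transfer a 1% inoculum, and record OD600 after a full 24 hours at 37 °C, because slow starters may be missed overnight.

Require growth of all strains in parallel pH 7.0 cultures. At pH 8.0, require growth with a reference K⁺/H⁺ antiporter and none with either the vector or a Na⁺(Li⁺)-only antiporter, which guards against rescue by sodium impurities. Should the controls misbehave, step through pH 7.5 to 8.5 and adopt the least alkaline value that distinguishes them. Then shortlist the candidates that grow.

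**3. What justifies committing to one protein?**

The chosen protein should also produce acridine orange dequenching when sodium-free KCl is added to everted vesicles. This direct check matters because the growth conditions have a narrow evidence base. Among confirmed proteins, yield and stability can decide. Before discarding the others, the group should compare them with the vector again in 87 mM KCl for 24 hours, since a transporter with weak potassium affinity might need the supplement.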